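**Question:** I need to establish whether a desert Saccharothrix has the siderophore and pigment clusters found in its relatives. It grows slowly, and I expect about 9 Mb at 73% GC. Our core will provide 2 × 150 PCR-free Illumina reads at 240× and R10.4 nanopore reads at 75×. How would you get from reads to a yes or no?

**Best answer:** A "no" requires that your workflow could have delivered those particular sequences. Recovery is often uneven, and further sampling just revisits the same depleted collection. People cloning pooled DNA designs meet this when, for unexplained reasons, some designs keep failing to appear as they pick more colonies.

Your depleted collection would probably be the Illumina reads. Unicycler and hybrid SPAdes use them as their foundation, so either could give a false "no".

At extreme GC those assemblers can leave out complete clusters despite plentiful long reads. Not every lab finds hybrids deficient, so make the comparison yourself. Assemble the nanopore reads alone, subsampling to see whether assembly size has levelled off. With R10.4 above about 40×, short-read polishing adds little. Make a hybrid as well, annotate both, and pair up clusters by nucleotide alignment. For any still missing, map raw long reads to a relative that carries it, and answer "no" only if they also leave it uncovered.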